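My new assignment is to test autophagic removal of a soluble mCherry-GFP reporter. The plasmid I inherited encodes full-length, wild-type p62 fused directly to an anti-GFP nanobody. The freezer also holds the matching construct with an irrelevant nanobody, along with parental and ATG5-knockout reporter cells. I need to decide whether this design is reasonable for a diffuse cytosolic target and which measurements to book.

I would worry about soluble cargo if we recruited p62 through a binder to p62 itself, since a UBA nanobody can break its oligomers and leave capture dependent on densely clustered targets. This nanobody binds GFP, and p62 is attached by fusion. Nothing here binds UBA to cause that disruption, so the receptor should supply its own clustered LC3-interacting motifs. I will proceed with the soluble reporter, measuring red-only puncta and protein loss against the irrelevant-nanobody control. The ATG5-knockout cells will tell me whether any removal depends on autophagy.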